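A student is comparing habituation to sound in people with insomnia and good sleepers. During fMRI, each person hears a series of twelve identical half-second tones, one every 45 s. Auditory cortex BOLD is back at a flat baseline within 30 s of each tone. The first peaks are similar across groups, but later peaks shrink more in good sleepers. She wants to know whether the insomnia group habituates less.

**What would most people try first, and how is it done?**

They would compare early and late responses. Measure each tone's peak as percent change from the 4 s preceding it. For each person, subtract the mean of the first three peaks from the mean of the last three, then compare those scores between groups with a confidence interval.

**When can that comparison mislead?**

It misleads when stimuli arrive so quickly that each response sits on the undershoots of earlier ones. The accumulated dips depress the late signal while largely sparing the onset. A group with shallower dips then seems to habituate less, and the post-block offset must be measured and accounted for.

**Does she need that correction here?**

She does not. Her tones are 45 s apart and the signal settles within 30 s, so no undershoot remains to subtract from the next peak. She should use the ordinary comparison. A reliably smaller decline in the insomnia group would support reduced habituation of the auditory BOLD response.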